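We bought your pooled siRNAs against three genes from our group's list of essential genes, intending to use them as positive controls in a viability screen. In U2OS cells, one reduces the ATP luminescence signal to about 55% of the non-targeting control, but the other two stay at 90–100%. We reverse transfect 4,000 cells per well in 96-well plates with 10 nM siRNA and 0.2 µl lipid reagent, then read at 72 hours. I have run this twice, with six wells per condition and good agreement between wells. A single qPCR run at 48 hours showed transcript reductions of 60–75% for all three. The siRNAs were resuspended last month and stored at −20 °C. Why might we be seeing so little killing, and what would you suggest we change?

My best bet is that the knockdown is too shallow and the assay too short. Many essential genes, particularly those identified by CRISPR knockout, support normal growth with 25–40% of their transcript remaining, and stable proteins can take several days to run down. Your plating density may also hide an effect, because 4,000 U2OS cells can approach confluence by 72 hours, letting slower wells catch up.

For the next plate, I would compare 1,000 and 2,000 cells per well at 10 and 25 nM siRNA, with matched non-targeting controls, and read duplicate plates at 96 and 120 hours. Try both 0.1 and 0.2 µl lipid, since sparser cells are more sensitive to it. Include untreated and lipid-only wells, and choose conditions that keep the non-targeting control subconfluent and above about 80% of the untreated signal. Fill the outer wells with PBS to limit evaporation.

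The most useful addition is an siRNA against PLK1 or KIF11. With good delivery, either should give many rounded cells within 24–48 hours and typically reduce the signal to below 20–30% by 72 hours. If killing is weak, optimise the lipid dose or try another reagent, as your qPCR result could also reflect an untransfected fraction that keeps growing. If killing is strong, delivery is fine and the limitation lies with your targets or their pools. A western blot at 72–96 hours would show whether the proteins persist. Your storage conditions are unlikely to be responsible.

Look at the wells before lysis, too. Arrested cells can enlarge and contain more ATP each, so a Hoechst nuclear count may reveal an effect that luminescence understates.

If the two pools remain weak, use PLK1 or KIF11 as your positive control, aiming for a Z′ of around 0.5 or better. The pool giving 55% is worth keeping as an intermediate control.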